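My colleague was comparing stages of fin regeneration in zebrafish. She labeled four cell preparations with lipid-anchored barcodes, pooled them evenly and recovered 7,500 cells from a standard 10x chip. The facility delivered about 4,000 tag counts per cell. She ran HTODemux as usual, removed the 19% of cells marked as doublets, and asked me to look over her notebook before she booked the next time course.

Most people would first load fewer cells. Yet her loading predicts only 7.5 × 0.8% × 3/4 = 4.5% between-sample doublets. At thousands of counts, HTODemux can reject singlets that it would have kept with fewer reads. I advised ordering no more reads, since about 100 counts usually suffices, and rerunning with deMULTIplex2 or demux_tags. The evidence is limited, so she should downsample and see whether HTODemux's excess recedes. Any replacement also needs checking for missing doublets, a risk with hashSolo or loosened hashedDrops, and for excess unassigned cells, a risk with default hashedDrops.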